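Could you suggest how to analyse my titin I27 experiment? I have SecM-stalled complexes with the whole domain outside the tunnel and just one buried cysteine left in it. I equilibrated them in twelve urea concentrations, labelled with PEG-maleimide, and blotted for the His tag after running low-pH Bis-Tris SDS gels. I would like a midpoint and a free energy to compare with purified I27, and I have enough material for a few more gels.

Most people would draw one box around the zero-urea band and copy it across the blot. That can miss signal, because peptidyl-tRNA may migrate further after intermediate urea, even in SDS.

Spend your spare material on the same series without PEG-maleimide. After incubation, split each sample, add RNase A to one half, and run the halves side by side. If the intact species dips while the digested chains are level, the movement depends on the tRNA, so don't interpret it as I27 unfolding or being cut. If both wander, check digestion, proteolysis and the gel itself. The behaviour is known from a single protein system, so your range may differ.

Now follow the resolved bands individually on your original blots. From linear-range signals, take f = labelled/(labelled + unlabelled) and fit f = a + bK/(1 + K), where K = exp[m([urea] − C)/RT] and a and b are baseline and amplitude. Borrow m from purified I27 and stay below about 3 M, since ribosomes dissociate. Your free energy is mC, provided the midpoint C is constrained within that window.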